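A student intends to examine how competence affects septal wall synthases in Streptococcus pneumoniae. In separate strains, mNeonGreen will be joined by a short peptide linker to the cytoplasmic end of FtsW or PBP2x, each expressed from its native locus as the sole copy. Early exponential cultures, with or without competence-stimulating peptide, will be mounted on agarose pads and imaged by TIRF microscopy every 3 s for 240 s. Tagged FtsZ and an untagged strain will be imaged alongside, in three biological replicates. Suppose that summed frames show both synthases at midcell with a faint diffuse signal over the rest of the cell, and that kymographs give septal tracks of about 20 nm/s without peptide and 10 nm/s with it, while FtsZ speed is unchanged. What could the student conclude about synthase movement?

The student could conclude that FtsW and PBP2x remain at midcell and move directionally around the septum, and that inducing competence roughly halves their speed, from about 20 to 10 nm/s, without changing the speed of FtsZ treadmilling.

The evidence comes from the slopes of the kymograph tracks. The two speeds correspond to about 60 and 30 nm per frame, so a track lasting 30 s covers about 600 or 300 nm, a difference that can be measured by following the centre of a spot. Each fusion is the sole copy at its native locus, the same tagged strains are compared with and without peptide, and the result holds across three biological replicates.

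The faint signal over the rest of the cell raises the question of whether proteolysis has released some mNeonGreen. That would matter if the student wanted to interpret the haze as intact synthase diffusing in the membrane, because summed frames cannot readily distinguish the two. It does not affect the speeds. Free fluorescent protein diffuses at several square micrometres per second and crosses a pneumococcal cell in a fraction of a second, so it contributes only a smooth background. It cannot form a spot that travels steadily along the septum over many frames. Even if cleavage increased during competence, it would make the tracks fewer or dimmer without halving their slope.

The matching behaviour of the two proteins fits their working together as a complex, with FtsW polymerising glycan strands and PBP2x cross-linking them. The unchanged FtsZ speed shows that the slowing is not a general effect on everything moving at the septum, and that it does not result from slower treadmilling. Because directed movement of this complex is coupled to peptidoglycan synthesis, the natural interpretation is that competence slows septal wall synthesis by the moving complexes.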